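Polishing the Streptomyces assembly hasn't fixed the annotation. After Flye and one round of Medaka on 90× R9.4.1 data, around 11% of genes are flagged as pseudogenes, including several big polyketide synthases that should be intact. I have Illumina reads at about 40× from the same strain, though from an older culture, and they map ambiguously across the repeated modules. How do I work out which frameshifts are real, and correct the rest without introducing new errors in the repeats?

Most are probably residual R9.4.1 homopolymer errors. I would proceed in this order:

- Rebasecall with the super accuracy model if possible, then rerun Medaka with the matching model.
- Run Polypolish using all alignments (bwa mem -a, with each read file aligned separately), since it is designed for repeats.
- Follow with Pypolca in careful mode, review its changes within PKS modules, and reannotate.

Inspect remaining frameshifts in IGV. Those supported by uniquely anchored Illumina pairs and both Nanopore strands are probably real. Homopolymer indels with mixed support or poor Illumina coverage, common in GC rich DNA, are suspect. Clear disagreement outside homopolymers could reflect mutation between cultures.

Check that long reads span each PKS at even depth, because polishing cannot fix collapsed modules. Settle important cases by Sanger sequencing from uniquely primed amplicons, or with HiFi.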